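An hour with neuraminidase, I read, makes cells stain more brightly with one antibody against Siglec-1. The enzyme removes sugars that this receptor grips on its own cell, and so uncovers it. A second antibody registers little change.

Mouse TMC1 is another underestimated protein. It can reach the plasma membrane yet react feebly with surface biotin reagent, probably because its outer lysines are inaccessible, while close relatives label well. Both signals depend on exposure as well as amount.

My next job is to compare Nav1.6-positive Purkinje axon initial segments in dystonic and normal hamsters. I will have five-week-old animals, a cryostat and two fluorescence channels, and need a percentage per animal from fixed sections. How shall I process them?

My percentage will depend on exposure too. Crosslinks could shield the channel as sugars shield Siglec-1, and uneven shielding could make dystonic animals seem depleted. I have no selective enzyme to lift this cover, so I should consider the fixative first.

In mice, glyoxal plus a better antibody can abolish a deficit seen with paraformaldehyde, probably by improving access and signal. I can only suspect this in hamsters, but would not claim even a decrease without restaining.

I will pilot antibodies on controls fixed in 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, then compare fixatives in both groups. Since ankyrin-G crowds the granule layer, I will locate segments by their Kv1.2-positive pinceaux, once I have checked that both hamster groups show them.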